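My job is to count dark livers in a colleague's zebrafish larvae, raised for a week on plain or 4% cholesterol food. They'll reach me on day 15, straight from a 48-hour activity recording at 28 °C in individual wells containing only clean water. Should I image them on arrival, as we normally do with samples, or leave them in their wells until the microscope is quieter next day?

A single look at the end of a diet makes me pause. Effects that depend on demand get missed if the subjects have been kept comfortable throughout. With cholesterol-fed larvae, scoring after a recent meal, or even a day without one, overlooks a quarter to a third of responders. Opacity needs about two foodless days to become consistent.

But that error requires the challenge to be missing, and these wells contain only water. By the time I get them, the larvae will have fasted for 48 hours. Another day has no established benefit, and prolonged starvation can make control livers fatty too.

I'll image on arrival, with the usual anaesthetic and fixed illumination, compare the two diets, and record the result as steatosis after a 48-hour fast.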